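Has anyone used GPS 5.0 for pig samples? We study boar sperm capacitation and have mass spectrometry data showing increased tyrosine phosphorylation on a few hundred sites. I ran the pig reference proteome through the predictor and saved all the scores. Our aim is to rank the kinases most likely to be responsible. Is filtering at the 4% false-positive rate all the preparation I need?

Check first that your filter leaves the kinases distinguishable. With human proteins, moving GPS 5.0 from 15% to 4% increases overlap among tyrosine kinases, including distant relatives. A ranking can then reflect one batch of sites under several kinase names. The models may give their highest scores to the same heavily studied sites, but that cause is not established, and the direction needs confirming in pig.

Keep known phosphosites and make sets at 15%, 9% and 4%. For each pair, compute J = shared sites / sites in either set. Count the kinases with a partner at roughly 0.5 or higher, and see whether those partners belong to the same family. Go with the cutoff giving the fewest such kinases while covering enough sites. I would try 15% first.

Also compare kinases per site at 4% across sites found in one, two or more databases. Increasing counts hint at study bias, although pig records may be too thin to tell.

Repeat this independently for serine/threonine kinases or another tool, and rank persistently overlapping kinases jointly.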